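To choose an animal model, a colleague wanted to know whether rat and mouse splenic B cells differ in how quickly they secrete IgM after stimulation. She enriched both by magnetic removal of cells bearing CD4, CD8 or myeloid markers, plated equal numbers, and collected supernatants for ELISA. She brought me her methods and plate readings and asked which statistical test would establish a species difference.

Repeat the isolation with anti-CD3 in place of anti-CD4 before testing anything, I advised. Most rat marginal zone B cells carry CD4, nearly half at about T-cell levels, whereas those of mice do not. Her cocktail could have removed half or more of these rapid IgM producers from the rat samples alone, sparing follicular cells and creating an apparent species difference. That loss is inferred from staining, so she should divide output by input counts for each subset, and compare secretion only once both subsets are recovered similarly.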